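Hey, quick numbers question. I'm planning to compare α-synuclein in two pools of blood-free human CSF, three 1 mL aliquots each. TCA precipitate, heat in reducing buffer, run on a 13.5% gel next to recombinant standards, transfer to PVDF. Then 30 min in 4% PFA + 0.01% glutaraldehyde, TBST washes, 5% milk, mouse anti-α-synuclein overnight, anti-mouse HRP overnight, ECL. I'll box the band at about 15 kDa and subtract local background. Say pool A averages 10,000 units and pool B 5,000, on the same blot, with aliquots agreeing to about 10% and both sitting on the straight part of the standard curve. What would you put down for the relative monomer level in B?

With that much concentrated, fixed protein on the membrane, could the secondary alone give you a band? Its likeliest target in CSF is human IgG, which after reduction runs at about 50 and 25 kDa, clear of your box. General stickiness should be largely handled by the washes, milk and background subtraction, so I see little reason to expect a false monomer band. Both pools are on the same blot in the linear range, and a twofold gap is far beyond your 10% scatter. Since 5,000/10,000 is 0.5, I'd put B down as having about 50% of A's monomer per mL of CSF.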